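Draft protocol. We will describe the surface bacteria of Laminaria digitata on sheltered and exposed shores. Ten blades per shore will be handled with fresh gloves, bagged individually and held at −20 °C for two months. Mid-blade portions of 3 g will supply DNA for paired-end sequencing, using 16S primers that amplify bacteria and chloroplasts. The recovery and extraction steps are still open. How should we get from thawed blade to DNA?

Comments. Transfer of bacteria between blades is the familiar concern, but fresh gloves and separate bags cover it.

The harder problem is that the target is a sparse coating on a much larger body, and both respond to the same assay. Force applied to such a sample damages the underlying cells and probably releases competing material. Here, swabbing or grinding would let kelp chloroplast DNA take reads from the bacteria, so that scarce taxa distinguishing the shores could be missed.

Chemical loosening followed by separation of the cells can give fewer chloroplast reads than swabbing, even from frozen blades. Extraction matters too, because bead-beating soil kits can carry over more chloroplast DNA. Write the missing section as follows.

1. Cut each portion into similar pieces, and cover with sterile phosphate-buffered saline containing 1% BFR Peroxyvir, a detergent–enzyme biofilm remover.
2. Shake for two hours at 25 °C and 180 rpm.
3. Spin at 300 × g for 15 minutes, and keep the supernatant.
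4. Spin that at 10,000 × g for 10 minutes at 4 °C.
5. Extract the pellet with QIAamp Fast DNA Stool. Accept a low yield, since inhibitor removal matters more in alginate-rich kelp.
6. Before processing every blade, check that triplicate extracts amplify undiluted, and sequence them with reagent blanks.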